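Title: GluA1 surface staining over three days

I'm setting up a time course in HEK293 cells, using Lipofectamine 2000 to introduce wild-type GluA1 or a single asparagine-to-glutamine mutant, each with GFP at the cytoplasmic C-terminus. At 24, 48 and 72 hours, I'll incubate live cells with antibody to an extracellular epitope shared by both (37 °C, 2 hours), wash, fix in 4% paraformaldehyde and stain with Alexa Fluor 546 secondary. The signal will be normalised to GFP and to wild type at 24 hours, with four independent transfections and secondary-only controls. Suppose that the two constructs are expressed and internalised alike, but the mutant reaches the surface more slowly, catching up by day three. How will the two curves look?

If these curves misled me despite clean secondary-only controls, where would the fault lie? I'd look first at the two hours at 37 °C, when receptors keep moving and antibody can cross-link them and be carried inside. The stain therefore reflects receptors labelled during that window and still accessible afterwards. To distort the comparison, one construct would have to lose appreciably more label than the other, but they internalise alike and share the epitope. Two hours is also short beside a lag that takes days to close. Any slight permeabilisation by fixation wouldn't reveal receptors held in the endoplasmic reticulum, because free primary has already been washed away.

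Next I'd suspect the GFP, which sits on a tail involved in trafficking and could alter delivery without any control showing it. However, both constructs carry the same tag, so it would have to interact specifically with the mutation to erase or reverse the difference. I have no reason to expect that, and the slower arrival is stipulated for these tagged constructs. The tag may shift both absolute levels, while equal expression keeps GFP a fair denominator.

I therefore expect the curves to start apart and converge. Wild type will be 1 at 24 hours by definition, and will probably rise somewhat or level off. The mutant will be below 1 at 24 hours, narrow the gap at 48 hours and be about level with wild type at 72 hours. They will meet at whatever value wild type has reached by then, which need not be 1.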